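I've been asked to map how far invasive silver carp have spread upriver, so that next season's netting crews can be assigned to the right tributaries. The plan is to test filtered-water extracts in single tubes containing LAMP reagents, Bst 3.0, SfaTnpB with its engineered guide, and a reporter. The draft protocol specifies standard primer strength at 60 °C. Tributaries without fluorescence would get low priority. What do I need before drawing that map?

I need a dark tube to mean something. Under the draft conditions this pair amplifies without reporting, so I could send crews away from water full of carp.

I know primers plus polymerase inhibit SfaTnpB, and my leading explanation for much of the failure at 60 °C is that heat weakens it further. Dropping to 54 °C won't rescue the full-strength mix, where suppression by excess amplicon and an unstable nuclease–guide complex are both candidates.

Detection is best at 46–48 °C in a leaner mix. I'll use 1.2 μl primer mix and 1 μl polymerase per 35 μl, for 40 minutes at 48 °C and then 5 at 80 °C. I'll measure the detection limit in spiked river extract, aiming for a few copies per microlitre, and check blanks, related fish and agreement with qPCR.

Missing ladders won't overrule fluorescence. I favour the idea that little amplicon is needed, though digestion of the product is possible too.

I'll rank tributaries only from the validated 48 °C assay, recording negatives as below its detection limit.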